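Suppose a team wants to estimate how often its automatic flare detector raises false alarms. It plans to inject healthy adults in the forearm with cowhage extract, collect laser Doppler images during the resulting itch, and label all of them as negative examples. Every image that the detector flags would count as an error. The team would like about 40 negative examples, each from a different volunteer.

**Question 1. Would this design measure the false alarm rate?**

It would not. Cowhage keeps vasodilation to about 1 cm² when delivered on spicules, but injected extract flares across approximately ten times that area. Correct detections would be counted as errors, and tuning them away would teach the detector to miss real flares.

**Question 2. How should the negative examples be produced?**

Inject β-alanine or BAM8-22, which cause itch without widespread flare. One option is 50 µL of 0.04 mg/mL BAM8-22, imaged at baseline, 1.5 and 3.5 minutes. Add vehicle for the injection response and histamine to verify the imaging. Have a person review ratings and scans independently of the detector, starting from a 1 cm² boundary and allowing local erythema to exceed it slightly.

**Question 3. How many volunteers are needed, and what is calculated?**

About four in five will itch, giving 40 ÷ 0.8 = 50 before other exclusions. Recruit somewhat more than 50, inject BAM8-22, and report flagged negatives divided by all confirmed negatives.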